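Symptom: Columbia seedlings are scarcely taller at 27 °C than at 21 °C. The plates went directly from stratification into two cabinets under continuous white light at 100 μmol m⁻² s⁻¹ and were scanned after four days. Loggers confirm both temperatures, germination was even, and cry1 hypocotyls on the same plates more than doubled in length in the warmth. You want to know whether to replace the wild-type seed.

This pattern arises when very young seedlings grow in bright light without long nights, because CRY1 masks their response to warmth. Keep the seed and choose one complete combination of intensity, schedule and day length:

- Keep the four-day schedule and dim to about 10 μmol m⁻² s⁻¹. Expect an increase near 150%. Dimming only to 40 gives about half that.
- Stay at 100, grow all plates at 21 °C for four days, then move half to 27 °C for four more. Expect warm hypocotyls three to four times the control length.
- Use 8-hour days at 150 for seven days from germination, comparing 22 with 27 °C. Expect roughly a tripling.

Calculate 100 × (warm mean − cool mean)/cool mean from at least 30 seedlings per group and three biological replicates, and report lengths too. After either of the first two fixes, expect cry1 to show a smaller percentage than wild type. That reversal is unexplained and rests on limited evidence, so pilot both genotypes at several intensities under your lamps.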